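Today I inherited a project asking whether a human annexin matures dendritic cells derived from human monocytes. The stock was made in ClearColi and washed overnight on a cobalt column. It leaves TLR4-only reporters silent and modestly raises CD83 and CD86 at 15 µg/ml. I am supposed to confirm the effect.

Only TLR4 was checked, so bacterial lipoproteins could explain this rise. Polymyxin B resin can reduce such activity even in ClearColi preparations. I'll mix each milligram with 200 µl of washed resin for 8 hours at room temperature, testing this provisional recipe on a portion first. Then I'll compare equal concentrations before and after treatment on THP-1 reporters with added TLR4, MD2 and CD14, since lipopeptide-sensitive cells low in CD14 may underreport contamination. Once my dose reads like buffer, I'll retest maturation beside an identically processed empty-vector preparation.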